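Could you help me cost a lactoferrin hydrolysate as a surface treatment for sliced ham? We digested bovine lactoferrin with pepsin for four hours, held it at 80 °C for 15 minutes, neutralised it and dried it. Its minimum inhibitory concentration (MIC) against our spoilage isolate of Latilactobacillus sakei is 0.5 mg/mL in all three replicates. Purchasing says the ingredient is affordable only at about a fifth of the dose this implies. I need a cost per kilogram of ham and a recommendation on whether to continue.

Hold the costing until you have an MIC for digest that has never been heated. Stopping pepsin at 80 °C can leave a lactoferrin hydrolysate around twentyfold weaker than stopping it at pH 8.0, enough to reverse your decision. Your replicates were all heated, so their agreement cannot exclude this. Nor can lactoferricin's heat tolerance, since a crude digest may owe its activity to other components.

1. Prepare at least three independent digests of 5% (w/v) lactoferrin, with pepsin at 3% of the protein mass, at pH 3.0 and 37 °C for four hours.
2. Divide each in two. Heat one half as before. Inactivate the pepsin in the other by slowly stirring in 1 M NaOH until the pH holds at 8.0.
3. Match the final pH and salt, then freeze-dry both halves without fractionating.
4. Measure MICs against your isolate, including undigested lactoferrin and a salt-matched enzyme blank. Express doses as starting protein and keep one endpoint.
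5. Check digestion by SDS-PAGE, because leftover lactoferrin also inhibits bacteria.
6. Divide each heated MIC by its unheated partner. Ratios consistently at four or above suggest real loss, while a ratio of two is within assay noise.

Do not simply divide your present figure by twenty. The evidence for that size is narrow, and your isolate may respond differently.

Next, find the effective dose of the best preparation on ham, including any heating it will receive after application. A broth MIC based on 50% inhibition may understate what you need. Multiply the effective grams per kilogram of ham by the production cost per gram, both on a starting protein basis, and base your recommendation on that figure. Cost intact lactoferrin too, since it may work as well without the processing.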